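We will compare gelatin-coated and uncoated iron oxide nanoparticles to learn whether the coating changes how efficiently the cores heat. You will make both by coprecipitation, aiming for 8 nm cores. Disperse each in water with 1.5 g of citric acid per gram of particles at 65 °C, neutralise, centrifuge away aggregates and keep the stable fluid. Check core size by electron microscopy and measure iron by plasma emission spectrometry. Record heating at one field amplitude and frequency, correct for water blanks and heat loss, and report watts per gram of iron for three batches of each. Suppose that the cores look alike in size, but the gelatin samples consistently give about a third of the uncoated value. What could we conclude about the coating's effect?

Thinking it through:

A threefold gap in watts per gram of iron could come from either the watts or the grams. Could the heat measurement be responsible? Both fluids are mostly water, measured in the same field with losses corrected, so I doubt it. Could gelatin hinder particle rotation? Yes, but 8 nm cores relax mainly by internal reversal of their magnetic moment, so that should matter little. Gelatin might instead impair crystallinity during growth, which remains possible despite matching sizes.

What about the iron, then? Warm citric acid dissolves iron oxide, and citrate keeps that iron soluble after neutralisation. Here 1.5 g is about 7.8 mmol of acid, against 13 mmol of iron per gram of magnetite, enough to complex a substantial share. A gram of coated particles contains less oxide, so it receives still more acid per core. Centrifugation then removes aggregates but leaves all the dissolved iron in the retained fluid. Plasma emission counts it, although it produces essentially no heat.

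Wouldn't microscopy reveal that much dissolution? Losing two thirds of each core would shrink 8 nm to about 5.5 nm, which should show. But far less is needed if many particles end up in the pellet. Suppose a tenth of the iron dissolves and only a twentieth stays suspended as cores. Diameters shrink by under four percent, yet two thirds of the iron in the fluid is inactive. Gelatin could change both dissolution and sedimentation, and three batches would simply repeat the bias.

We could conclude only that the gelatin preparation gives less heat per gram of total iron. I consider dissolved iron a serious risk, though I cannot say it explains the whole gap. Before attributing anything to the coating, I would ultrafilter both fluids, measure iron in the filtrates, and repeat the heating and iron measurements on the washed particles.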